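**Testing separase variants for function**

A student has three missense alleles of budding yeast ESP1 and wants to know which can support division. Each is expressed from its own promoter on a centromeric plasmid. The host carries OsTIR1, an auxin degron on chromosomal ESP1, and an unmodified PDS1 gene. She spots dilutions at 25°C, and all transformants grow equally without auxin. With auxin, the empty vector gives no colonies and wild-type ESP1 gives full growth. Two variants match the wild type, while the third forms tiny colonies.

Growth on auxin needs special care when the degraded protein is securin, Pds1. Securin both helps to activate separase and restrains it, and incomplete removal can leave cells sick from excess separase activity. Weak alleles then improve growth and strong ones impair it. In such a host, one first checks whether an added wild-type ESP1 gene helps or harms.

Here the degron is on separase itself, and securin is intact. Auxin creates a shortage of an essential enzyme, as the rescue by the wild-type plasmid confirms. This is ordinary complementation, and it is read in the ordinary way.

Compare each variant with the two controls on the same plate, using several independent transformants. The two variants that restore growth supply enough function for division under these conditions, although a modest defect could go unnoticed. The third complements poorly and is harmless while the host's own separase is present, so classify it as a partial loss of function. An immunoblot will show whether low protein abundance contributes, since colony size cannot distinguish an unstable enzyme from a slow one.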